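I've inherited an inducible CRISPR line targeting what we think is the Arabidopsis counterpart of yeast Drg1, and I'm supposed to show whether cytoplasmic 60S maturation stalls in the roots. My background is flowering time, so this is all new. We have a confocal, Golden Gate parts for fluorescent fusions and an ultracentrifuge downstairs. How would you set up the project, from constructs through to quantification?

I'd test whether shuttling assembly factors get stranded in the cytoplasm, then use gradients to show they're stuck on 60S particles. Yeast Drg1 removes Rlp24 from newly exported subunits, so without it, Rlp24 and Nog1 fail to return to the nucleus.

Make N-terminally tagged YFP-NOG1-1 your main reporter, with BUD20-YFP as backup. Both are normally nucleolar and, judging from yeast, leave only after Rlp24 (RPL24C in Arabidopsis). RPL24C-YFP itself can mislead, because it is already strongly cytoplasmic in roots and that signal can fall when release is blocked.

Use genomic sequences with about 2 kb of native promoter, since overexpression masks redistribution, and include a red histone marker for segmentation. Transform the CRISPR line directly, using a different selection marker, and keep two or three single-locus lines with normal growth, nucleolar signal, dim cytoplasm and intact fusion on an anti-GFP blot. Allow about six months.

Meanwhile, characterise the knockout. Transfer five-day-old seedlings to fresh inducer plates (typically 10 µM estradiol for an XVE system), mark the root tips and scan daily. Sequence target amplicons from tips to estimate editing. Use mock treatment and, ideally, an induced line with an unrelated guide as controls.

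Image live meristems at 24, 48, 72 and 96 hours with a 40x or 63x water objective, fixed settings and unsaturated nucleoli. Concentrate on about 72 hours, or earlier if growth has stopped, because arrested roots make fewer ribosomes and the signal can fade. Score increased background-subtracted cytoplasmic intensity in about 20 cells per root and 10 to 15 roots per condition, across three experiments. Cytoplasmic to nuclear ratios are a supplement, since nuclear loss alone raises them. Treat roots as your replicates, but plot individual cells too, since editing is mosaic.

At the best time point, run nuclei-depleted extracts from roughly 200 to 500 mg of roots, with 100 µg/ml cycloheximide, on 15 to 50% sucrose gradients (about three hours at 38,000 rpm in an SW41 at 4°C). Blot the fractions with anti-GFP. Brighter cytoplasm plus more reporter at 60S is good evidence of a stall, and rescue with a guide-resistant gene establishes specificity. Other maturation defects could also strand these reporters, so check that RPL24C, NOG1-1 and BUD20 are all enriched by mass spectrometry of the 60S fractions, normalised to total signal. Take care to pick RPL24C itself, as it resembles the mature ribosomal protein L24. This needs no tags, so it works if the fusions misbehave and can start while you await transformants.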